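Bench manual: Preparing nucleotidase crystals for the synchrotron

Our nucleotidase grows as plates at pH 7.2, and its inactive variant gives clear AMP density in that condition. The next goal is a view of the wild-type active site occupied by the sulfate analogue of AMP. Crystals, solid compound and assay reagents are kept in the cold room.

1. Measure IC50 at constant substrate from pH 7.2 to well beyond the activity optimum. Charged analogues can weaken about a hundredfold within 2.5 units, so drops that suit AMP may give no complex.

2. Soak crystals at the most inhibitory pH they withstand, using fresh, concentrated buffer to overcome carryover and almost saturated analogue to fill the site.

3. Keep that pH, buffer and analogue concentration in the cryoprotectant to prevent washout.

Evidence across enzymes is thin, so stay at 7.2 if your assay shows tight binding there.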